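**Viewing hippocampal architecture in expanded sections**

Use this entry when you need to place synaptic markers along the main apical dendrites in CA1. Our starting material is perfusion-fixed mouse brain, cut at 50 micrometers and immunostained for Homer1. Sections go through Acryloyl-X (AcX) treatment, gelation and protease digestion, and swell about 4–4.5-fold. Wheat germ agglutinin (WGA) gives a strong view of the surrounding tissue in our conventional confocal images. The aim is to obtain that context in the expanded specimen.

1. **Collect biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore.** Do not substitute fluorescent WGA. With few lysines available to AcX, it is poorly retained however strong it looks beforehand. The amounts below are unvalidated starting values.

2. **Permeabilize lightly and incubate in 5–20 µg/mL biotinylated WGA overnight or longer.** Wash extensively so that only bound lectin is copied.

3. **Incubate overnight in 10–20 µg/mL modified streptavidin, then wash.** Never postpone this until after gelation. This is the critical step, because the streptavidin polymerizes into the gel and records where the WGA was. Exclude free biotin, which takes up the sites the dye needs.

4. **Carry out AcX treatment, gelation and digestion.** Tissue proteins and the Homer1 antibodies still depend on AcX, which generally suffices for them.

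5. **Remove the protease, soak overnight in about 1 µM biotin-coupled fluorophore, wash and expand.** Late addition keeps the dye away from damaging polymerization radicals.

6. **Add two companion sections to your first run.** Other groups have had mixed success, so verify the benefit yourself. Give one section fluorescent WGA for comparison. Leave WGA off the other to reveal native biotin and stray binding.

7. **Measure retention in the fluorescent WGA section.** Only qualitative evidence exists for its loss. Image one anatomical volume before and after expansion with unchanged settings, subtract background, and divide the final total signal by the initial total to get R. Average brightness changes by R/E³ for linear expansion E, so dilution alone, or an antibody's R of about 0.5, will mislead you.

8. **Set exposures on the expanded pilot and inspect the full thickness.** Reagents may penetrate just tens of micrometers. Remedy a faint middle with thinner sections or longer soaks. If all depths are faint, see whether less digestion preserves biotin binding.

9. **Limit tracing to major dendrites.** Label density falls somewhat, and the thinnest axons are unlikely to be followable.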